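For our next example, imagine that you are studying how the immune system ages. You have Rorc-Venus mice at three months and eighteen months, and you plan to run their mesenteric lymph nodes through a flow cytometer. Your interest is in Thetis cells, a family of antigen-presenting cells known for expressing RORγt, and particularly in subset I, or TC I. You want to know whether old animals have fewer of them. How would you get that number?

Most people would draw a Venus-positive gate and then separate the subsets, which assumes that every TC I lights up. In the mesenteric nodes of healthy two-week-old mice, about 40–50% do not. Their transcriptomes say they are TC I, yet that first gate throws them away.

You might suggest fate mapping, since it records past expression permanently. But the RORγt-Cre line for which we have an answer leaves most of those dark cells unlabelled as well. Expression is probably too faint or fleeting to trigger either tool.

Now, your mice are adults, and the size of the loss isn't established in adults. You cannot borrow the figure from pups and multiply up. You find out what the Venus requirement costs in your own samples, and here is how.

Begin with live single cells. Next, clear away other lineages by rejecting anything that stains for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, and anything high for Siglec-F. Among what remains, find the cells with high MHC class II that also carry NCAM1, the marker that sets TC I apart from conventional dendritic cells. Because neural and some stromal cells have NCAM1 too, it makes sense to require CD45. Notice that we have reached our final gate without using Venus.

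Count that gate twice in the same stained sample, first as it stands and then with Venus required. Subtract the second count from the first, and you have the number of candidate TC I that the conventional approach would exclude. Do this at both ages, because a reporter that dimmed with age could look just like a shrinking population.

So, for your ageing figure, plot the whole gate for each mouse, and show its Venus-positive and Venus-negative shares underneath.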